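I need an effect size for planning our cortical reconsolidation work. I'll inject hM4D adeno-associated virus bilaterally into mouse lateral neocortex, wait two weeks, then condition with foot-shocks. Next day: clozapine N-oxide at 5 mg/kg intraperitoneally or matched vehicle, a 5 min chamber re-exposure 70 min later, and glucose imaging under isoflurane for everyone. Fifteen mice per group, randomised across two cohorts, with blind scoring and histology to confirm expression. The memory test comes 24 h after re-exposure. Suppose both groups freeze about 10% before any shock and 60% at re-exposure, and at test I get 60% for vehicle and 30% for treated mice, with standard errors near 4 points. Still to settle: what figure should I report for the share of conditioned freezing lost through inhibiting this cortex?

Your groups share virus, surgery, injection and isoflurane, but only one receives CNO, so any receptor-independent drug effect will not cancel. Some CNO converts to clozapine, which can sedate at sufficient exposure. To explain your result, however, it would have to erase much of an established memory, alone or with the anaesthetic. That is unlikely at 5 mg/kg. Equal freezing at re-exposure argues against appreciable sedation or impaired retrieval, and the drug should be essentially gone by the test. This does not strictly exclude an effect on restabilisation, so include CNO-treated mice with a control virus in the definitive study, but I would not discount the estimate for it.

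The denominator matters more. The 10% freezing before shock is not conditioned, so vehicle mice show 50 points of conditioned freezing and treated mice retain 20. Their unchanged 60% also shows that the vehicle mice lost nothing appreciable through re-exposure or anaesthesia.

Report about 60% of conditioned freezing lost, calculated as (60 − 30)/(60 − 10), with a rough 95% interval of 40 to 80%. Give the absolute difference alongside it, 30 points with a standard error near 6, and use that for planning. The 50% figure describes total freezing.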